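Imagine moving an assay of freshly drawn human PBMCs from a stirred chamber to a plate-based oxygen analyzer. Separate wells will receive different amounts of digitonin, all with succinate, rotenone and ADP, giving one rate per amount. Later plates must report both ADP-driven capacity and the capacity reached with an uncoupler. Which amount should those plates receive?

Write the two capacities at dose d as P(d) and E(d). The first plate measures only ADP-driven respiration, so maximizing it cannot show whether E survives.

For unfrozen PBMCs in MiR05 with 1 µg/mL oligomycin, insufficient digitonin gives P < E and excess gives E < P. The titration rises and falls, and limited evidence places its peak on the excess side.

Assume, provisionally, that healthy cells have P = E. A suitable dose then brings min(P, E)/max(P, E) near 1, with values below 0.8 flagged. Since a large excess depresses both, the rates must also stay high.

It follows that each dose needs both readings. Split healthy cells between a candidate and a lower dose. Incubate with digitonin, pyruvate and malate for about 15 minutes, add ADP, glutamate and succinate for P, then oligomycin and graded FCCP for E.

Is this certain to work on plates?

No. The pattern needs confirming under your plate conditions, and donors can differ. Oligomycin or FCCP overshoot could also lower E, so investigate them if it lags at every dose. Run the comparison on your own analyzer, and keep the amount giving the closest pair of high rates.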